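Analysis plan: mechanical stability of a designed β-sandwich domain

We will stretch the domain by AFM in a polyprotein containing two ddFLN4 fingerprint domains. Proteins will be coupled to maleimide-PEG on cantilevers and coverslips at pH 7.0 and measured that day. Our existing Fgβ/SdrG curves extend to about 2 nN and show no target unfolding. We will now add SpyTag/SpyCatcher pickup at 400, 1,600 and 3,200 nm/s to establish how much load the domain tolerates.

We expect covalent pickup to reach lower forces, so cantilever stiffness and deflection range will stay unchanged. Our reversible maxima probably reflect anchors strengthened by ring hydrolysis over repeated pulls. Each covalent tether gets only one pull, while its adducts are still largely ring-closed.

1. We will classify tip and surface anchors by hydrolysis treatment and previous loading.
2. The primary comparison will use one covalent construct, either untreated or incubated in mildly alkaline buffer after conjugation. Both ends will be treated, since either can limit the tether.
3. Only single tethers showing both fingerprints will count. We will inspect those fingerprints for alkaline damage.
4. Loading rate will equal retraction speed multiplied by the slope of force against piezo displacement just before rupture. At matched rates, we will compare medians and 90th percentiles, because maxima increase with sample size.
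5. A gain after treatment will support the proposed mechanism, which remains an inference. No gain will suggest incomplete hydrolysis or another weak link.
6. If the target stays folded, we will claim stability only up to the loads actually applied.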